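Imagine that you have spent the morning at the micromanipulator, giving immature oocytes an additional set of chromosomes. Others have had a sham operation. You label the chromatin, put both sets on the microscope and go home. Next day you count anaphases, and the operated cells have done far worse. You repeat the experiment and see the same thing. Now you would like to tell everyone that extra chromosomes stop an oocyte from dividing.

Those counts come from cells that spent the night in a small chamber being repeatedly illuminated. Each outcome therefore reflects both your operation and your observation. Subtracting the shams removes the observation only if both sets suffer equally from it. Should the operation make cells fragile, the microscope can supply part or all of your phenotype, reproducibly and with an excellent P value.

So what do you do? Begin by asking whether your filmed shams matured as well as oocytes normally do in your incubator. If they lagged, suspect imaging or handling. If they did well, you still know nothing about the tolerance of the operated cells.

Next comes the part I most want you to remember. Leave some of both kinds unfilmed. Split every batch, keeping the reporter, fusion, medium and schedule alike. You are excused only if a comparable defect is already known in cells that were never filmed.

Then judge all four groups at one time by something that requires no movie, such as a polar body. Spread the chromosomes as well, because an oocyte can extrude one without segregating them.

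Now take the fraction of shams dividing minus the fraction of operated cells dividing, once with filming and once without. The difference between those gaps is the interaction. For its approximate standard error, work out p times one minus p, over n, for each group, where p is the fraction dividing and n is the number of cells. Add the four values and take the square root. See that your batches tell the same story.

A gap that remains without filming is your operation's doing. If it disappears, with an interval tight enough to rule out anything important, you have an imaging-dependent failure. Put unlit cells on the stage to learn whether light or chamber is responsible, fix it, and check that division returns. Until you have unfilmed groups, say only that fewer cells divided under imaging, and that sensitivity to imaging may be why.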